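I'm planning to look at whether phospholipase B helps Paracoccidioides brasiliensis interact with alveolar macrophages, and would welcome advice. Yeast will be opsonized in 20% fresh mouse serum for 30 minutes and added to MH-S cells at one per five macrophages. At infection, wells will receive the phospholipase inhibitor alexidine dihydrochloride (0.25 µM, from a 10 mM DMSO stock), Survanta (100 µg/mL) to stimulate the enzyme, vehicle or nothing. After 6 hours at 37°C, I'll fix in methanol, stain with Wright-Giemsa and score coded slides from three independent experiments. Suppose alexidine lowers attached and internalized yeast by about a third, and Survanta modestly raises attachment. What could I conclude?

The comparison assumes that treated and control wells differ mainly in phospholipase B activity. Opsonization, inoculum and fixation are shared, and the 40,000-fold dilution leaves only 0.0025% DMSO, which the vehicle covers.

Yeast survival might not cancel, since alexidine is an antifungal membrane-active compound. However, 0.25 µM is only about 0.15 µg/mL, at or below the low end of typical antifungal concentrations, and exposure lasts just 6 hours. More importantly, Wright-Giemsa scoring does not require live yeast. Dead cells keep their walls and deposited complement, so they still attach, are ingested and are counted. Explaining the decrease would require about a third of the yeast to disappear or become unrecognizable to macrophages, which is unlikely. Growth differences also contribute little, because this fungus takes much longer than 6 hours to double. Survanta is unlikely to change yeast numbers appreciably for the same reason.

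The other unmatched factor is that both agents reach the macrophages. Alexidine can affect mammalian mitochondria, although marked toxicity is mainly expected nearer micromolar concentrations, so gross injury is unlikely here. Survanta lacks the opsonizing collectins SP-A and SP-D, but its lipids could modestly alter adhesion without involving the enzyme. Its small effect is therefore the weaker piece of evidence.

The reasonable conclusion is that alexidine reduces yeast association with macrophages and Survanta modestly favors attachment, a pattern that supports a contribution from phospholipase B without proving it. Altered fungal viability is an unlikely explanation. A parallel fall in attached and internalized yeast points to an effect on binding, with no need to invoke a separate engulfment defect. Measuring enzyme activity at these doses and showing unchanged uptake of opsonized zymosan would strengthen the attribution to the fungal enzyme.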